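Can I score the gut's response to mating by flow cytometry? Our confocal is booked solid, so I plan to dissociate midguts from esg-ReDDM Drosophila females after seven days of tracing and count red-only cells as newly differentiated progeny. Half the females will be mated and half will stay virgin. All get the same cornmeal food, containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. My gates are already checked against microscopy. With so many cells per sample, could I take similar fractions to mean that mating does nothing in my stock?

**Best answer:** You could only do so after showing that your virgins are unstressed. Their food can grow a microbial slime even with those preservatives, probably because there are no larvae working the surface. Microbial stress drives intestinal stem cells to divide, so the virgin fraction can climb to meet or pass the mated one. Those new cells are real. No gate will remove them, and collecting more events just measures the wrong baseline more precisely.

Here is what I would do.

1. Keep some virgins at your planned density, temperature and flipping schedule. Tilt the vials under a lamp daily and look for a shiny, sticky film.
2. If you see one, raise Nipagin to about 3 g/L for virgin and mated flies alike, with equal solvent. Confirm that the film stays away and that survival and egg laying are normal.
3. Flip both groups every one or two days, and sooner if film returns.
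4. Log every surface at each flip. Commit now to dropping slimy vials, and report how many each group loses.
5. Prepare one cytometry sample per vial, and calculate the mated/virgin ratio with vials as replicates. Stain a few intact guts for phospho-histone H3 at a fixed time after mating.
6. Read the virgin values on their own. Full renewal takes about four weeks, so one week should leave few new enterocytes.

If both groups are high, run both on the old and new regimes together. A drop in virgins that opens a gap points to husbandry. If both are low on clean food, check that mating occurred, reconsider the timing and try a strain known to respond. Report no appreciable effect only when the baseline is clean and the confidence interval rules out a change that matters.

The doubled dose comes from bench experience and has not been formally optimised. It can also shift the microbiota, so skip it if your vials stay clean and virgin renewal is low.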